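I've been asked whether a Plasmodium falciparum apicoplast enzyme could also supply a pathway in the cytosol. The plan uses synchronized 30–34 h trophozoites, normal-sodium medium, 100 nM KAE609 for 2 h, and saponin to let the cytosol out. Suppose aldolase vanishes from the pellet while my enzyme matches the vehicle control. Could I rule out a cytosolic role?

I'd be claiming absence from a single treatment strength, shown to be adequate only for something else. But things that can respond don't all start responding at the same point, and below that point they look incapable. I remember that embryonic neurons can ignore stripes of a guidance protein that repel their neighbours, yet collect on stripes made with five times as much.

Aldolase could be my easily moved population, with a small cytosolic pool of the enzyme sitting still beside it. I'd then call the enzyme exclusively organellar and drop a sound hypothesis.

So I couldn't rule it out. Aldolase loss is necessary but insufficient: a cytosolic enzyme can be only partly released at 100 nM, and a mostly organellar isoform may show minor loss only at 1 µM. The evidence is narrow and the reason unknown, so I need to test my own protein.

I'll run vehicle, 100 nM and 1 µM for 2 h, with a saponin lot that releases aldolase only from treated cells. A leaderless version should disappear completely and an apicoplast luminal marker should stay. Only then will I interpret retention, using the 1 µM sample.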